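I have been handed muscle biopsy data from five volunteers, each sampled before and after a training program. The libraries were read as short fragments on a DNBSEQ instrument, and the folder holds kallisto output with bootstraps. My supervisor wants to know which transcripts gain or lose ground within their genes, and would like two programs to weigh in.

Isoforms share reads, which inflates count variance, so I'll import with catchKallisto and divide each transcript's counts by its overdispersion. After filtering and normalizing, I'll fit `~ volunteer + time` with glmQLFit and run the rewritten edgeR diffSplice.

Can one matrix serve both programs? It could for limma or gene-level DEXSeq, but satuRn needs raw estimates because division degrades its ranking. Nor would division rescue DRIMSeq. With five people, satuRn will probably find little, so diffSplice leads.

Experience elsewhere varies, and pairing goes beyond the evidence, so I'll check that ambiguous transcripts rejoin the dispersion trend.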